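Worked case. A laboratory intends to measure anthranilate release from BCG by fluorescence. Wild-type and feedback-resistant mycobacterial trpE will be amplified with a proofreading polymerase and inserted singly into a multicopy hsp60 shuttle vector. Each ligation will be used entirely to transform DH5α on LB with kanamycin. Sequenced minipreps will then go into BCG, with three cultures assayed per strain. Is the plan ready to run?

To assess a cloning scheme, follow the gene through every cell that will hold it. In this one, an enzyme released from its normal regulation is switched on before reaching its destination. Such enzymes can divert metabolites or overproduce intermediates, and a routine amplification step then becomes a filter against working plasmids.

The filter here is DH5α, in which hsp60 is active. Resistant TrpE is probably toxic through its consumption of chorismate or its output of anthranilate. Committing the whole ligation to that strain risks losing the experimental construct while the control proceeds normally.

The plan thus needs revision. Although the evidence covers few alleles, feedback-resistant trpE under hsp60 can give no correct DH5α clones at all. Neither nutrient-rich plates nor the absence of the partner subunit should be treated as a safeguard.

Prepare electrocompetent BCG beforehand, and dephosphorylate the vector to limit empty clones. The wild type may still pass through E. coli. Desalt the variant ligation into water and electroporate it into BCG, beginning with a 0.2 cm cuvette, 2.5 kV, 25 µF and 1,000 Ω. Plate the entire recovery on 25 µg/mL kanamycin and incubate for three weeks. Screen by PCR across a vector-insert junction, then confirm positives by digesting and sequencing amplicons that cover the promoter and full insert.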